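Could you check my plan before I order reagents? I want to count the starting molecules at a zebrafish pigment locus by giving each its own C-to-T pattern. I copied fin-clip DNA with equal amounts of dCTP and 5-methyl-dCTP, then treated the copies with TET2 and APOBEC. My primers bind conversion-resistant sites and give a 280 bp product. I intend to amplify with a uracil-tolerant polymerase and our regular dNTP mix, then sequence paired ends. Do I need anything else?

Your plan is fine. The reaction that calls for something extra is PCR of TET2/APOBEC-converted templates around 10 kb long. These can fail with regular nucleotides yet amplify well when 5-methyl-dCTP is included in the PCR too. Your product is only 280 bp, and no such need has been shown for short libraries.

Go ahead with your uracil-tolerant enzyme and 200 µM of each ordinary dNTP. Use the fewest cycles that give enough material, confirm the band on a gel, then sequence it and count the distinct patterns.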